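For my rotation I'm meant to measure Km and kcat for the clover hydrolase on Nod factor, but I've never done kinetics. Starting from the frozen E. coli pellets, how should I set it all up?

Purify the enzyme, find conditions where the rate is linear, then vary the substrate. I'm assuming a His tag and an HPLC assay.

- Lyse by sonication in cold 50 mM phosphate, 300 mM NaCl, 10 mM imidazole, well away from the tagged protein's pI (pH 7.5 for a pI near 9). Spin, bind to nickel resin, wash with 20 mM imidazole and elute with 250 mM.
- Immediately add an equal volume of glycerol and adjust to pH 7. Check purity and quantify against BSA on a gel. Use it fresh, desalting only if assay dilution leaves much imidazole, and test frozen aliquots before relying on them.
- Run pilots in 25 mM potassium phosphate, pH 7, and sodium acetate, pH 5, since pH 5 suits some of these hydrolases but may hide activity in others. Work at 30 °C, using tenfold enzyme dilutions and sampling over 5 to 60 minutes, or overnight if nothing appears. You want under 10 to 15% cleavage, even at your lowest substrate concentration.
- Test eight concentrations in triplicate, initially 2 to 250 µM, then adjust to span a fifth to five times Km, solubility permitting. Include blanks without enzyme and keep any DMSO constant.
- Stop with an equal volume of butanol, extract, dry and run on C18, quantifying the acylated product against standards at about 220 nm. Sum both anomer peaks.

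Fit rates directly to the Michaelis-Menten equation in Prism or R. Dividing Vmax in µM per second by enzyme concentration in µM gives kcat. If the plot stays straight, report only kcat/Km, the slope divided by enzyme concentration. Preps vary, so use three independent purifications.

Check your Nod factor supply first, since it usually limits the design.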